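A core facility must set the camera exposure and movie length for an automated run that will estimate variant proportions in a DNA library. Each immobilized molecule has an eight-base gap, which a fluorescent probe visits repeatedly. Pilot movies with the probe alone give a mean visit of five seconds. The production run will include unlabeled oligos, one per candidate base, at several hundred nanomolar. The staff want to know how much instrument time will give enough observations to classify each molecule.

The time budget follows from how localizations arise. With event frequency f, mean dwell τ, movie length T and frame time Δt, a molecule yields roughly

N = fτT/Δt.

If a competitor merely took up vacant gaps, only f would change. However, 100–600 nM of complementary oligo can markedly reduce τ too, without an engineered toehold.

Suppose a bound probe leaves unaided at rate 1/τ₀, and competitor at concentration C adds an independent exit at rate kC. Independent rates add, giving the trial model

1/τ = 1/τ₀ + kC.

Purely for illustration, k ≈ 3 × 10⁵ M⁻¹ s⁻¹ would halve a five-second dwell at 600 nM. A budget using the pilot dwell would then deliver about half the intended localizations, even with f correct. Furthermore, for exponential dwells and a detection threshold t, only a fraction exp(−t/τ) of events is seen. The inputs must therefore be measured with competitor present.

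1. Using known targets, titrate matching and one-mismatch oligos separately from zero to 600 nM. Expect much milder suppression from the mismatch.

2. Obtain τ at each level. For a double exponential with populations a₁ and a₂, use (a₁τ₁ + a₂τ₂)/(a₁ + a₂).

3. Estimate k from the slope of 1/τ against C, without importing long-duplex rates.

4. Determine f independently. Shorten the exposure to reveal missed visits, and end with probe alone to detect site loss.

5. Select the concentration where N best distinguishes match from mismatch, beginning near 100–200 nM probe and three times as much competitor.

6. Set Δt well below the shortened dwell, and solve T = NΔt/(fτ) for the count needed in each of the four competitor rounds.

7. Classify by the lowest count, omit sparsely sampled molecules, and validate on known targets before reporting proportions.

This derivation proves neither a mechanism nor a straight line, and laboratories disagree on the effect. Should the facility's titration show constant dwells, it should set k to zero.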